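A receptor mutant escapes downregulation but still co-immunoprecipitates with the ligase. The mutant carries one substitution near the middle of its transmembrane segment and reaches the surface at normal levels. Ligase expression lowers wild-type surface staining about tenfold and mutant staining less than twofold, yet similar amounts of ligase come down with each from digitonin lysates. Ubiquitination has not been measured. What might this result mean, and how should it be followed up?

Most likely, the mutant still associates with the ligase but is poorly ubiquitinated. A transmembrane substitution could alter helix packing enough to misposition the tail relative to the ubiquitin-loaded E2 without breaking up the complex.

The next possibility is a binding defect that the immunoprecipitation misses. Overexpression can mask lower affinity, and digitonin preserves indirect associations. Active ligase may also deplete wild-type receptor, making equal ligase recovery misleading. Less likely, the mutant is ubiquitinated normally but internalizes poorly or recycles.

Measure ubiquitination first. Compare both receptors with active and catalytically dead ligase, with and without 100 nM bafilomycin A1 for about four hours to limit lysosomal degradation. Lyse in 1% SDS with 20 mM fresh N-ethylmaleimide, heat, dilute tenfold into Triton buffer and immunoprecipitate the receptor, using a tag if its antibody needs a folded epitope. Blot for ubiquitin and normalize to recovered receptor. Denaturation matters because autoubiquitinated ligase could otherwise supply the smear.

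If ubiquitination falls, repeat the co-immunoprecipitation across low doses of dead ligase. Include an unrelated membrane protein and a mixture of separately transfected lysates to detect nonspecific binding and association after lysis. Weaker recovery of the mutant favors an affinity defect, whereas equal, specific recovery supports faulty positioning. Scanning residues three, four and seven positions away can then reveal a helical face. Rescue by relocating tail lysines would strengthen the positioning argument, although failure would say little.

If ubiquitination is normal, label surface receptor with antibody on ice and follow uptake at 37°C over 5 to 60 minutes, then measure recycling. Check chain linkage too, since similar smears can carry different sorting signals. Should these tests be uninformative, check whether the mutant meets the ligase in the same compartment as wild type.

For now, you can say that the substitution impairs downregulation without abolishing association. Before calling the native residue required, replace the whole hydrophobic segment with polyvaline of equal length (polyleucine if that residue is valine), keeping the boundary anchors. If that receptor reaches the surface and is still downregulated, the residue is dispensable and your substitution probably interferes.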